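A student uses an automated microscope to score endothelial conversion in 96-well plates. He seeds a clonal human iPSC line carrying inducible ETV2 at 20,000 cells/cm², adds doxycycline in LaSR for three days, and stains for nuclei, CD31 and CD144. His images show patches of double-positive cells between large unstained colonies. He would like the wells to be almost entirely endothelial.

**1. What should he suspect before replacing the clone?**

He should suspect the medium, which affects conversion however it is measured. LaSR can perform worse than mTeSR and contains insulin, which lowers purity.

**2. What should he do instead?**

He should seed 100,000–300,000 cells/cm² and induce at near confluence for three days in unsupplemented DMEM/F12 with 1 µg/mL doxycycline. Later expansion replaces the cells lost.

**3. Is success guaranteed?**

No. Purity above nine in ten is a reasonable expectation, but findings differ among labs. He should image both media at equal seeding density.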